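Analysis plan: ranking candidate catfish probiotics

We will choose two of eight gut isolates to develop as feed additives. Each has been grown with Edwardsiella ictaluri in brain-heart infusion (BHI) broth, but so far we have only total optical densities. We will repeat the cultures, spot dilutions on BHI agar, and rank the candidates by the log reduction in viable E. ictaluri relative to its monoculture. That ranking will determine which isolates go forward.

All counting agar will receive bovine liver catalase at 100 U/mL, added after cooling to 45–50 °C. On ordinary BHI, E. ictaluri can form uncountable patches, and catalase restores separate colonies. Without it, catalase-positive candidates might rescue neighbouring cells, conceal their own inhibition and be wrongly rejected.

Any selective agar will also contain catalase and be validated against nonselective catalase agar, since plain BHI may itself fail. Because the evidence comes from one strain, we will first plate ours with and without the enzyme. Only counts of separate colonies will enter the ranking.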